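Magnetic beads coated with the antibody ACSA-2 are used to collect astrocytes, a kind of brain support cell. From juvenile mouse forebrain they also collect many cells of the myelin-forming lineage, probably because some carry the same antigen. The passengers' transcripts can then be attributed to astrocytes.

Immunologists likewise discard cells bearing the protein CD14 to remove monocytes. This costs little in blood, but in human liver some true T cells carry CD14 and are thrown away as well. In both cases, a label is treated as an identity although another population may also wear it.

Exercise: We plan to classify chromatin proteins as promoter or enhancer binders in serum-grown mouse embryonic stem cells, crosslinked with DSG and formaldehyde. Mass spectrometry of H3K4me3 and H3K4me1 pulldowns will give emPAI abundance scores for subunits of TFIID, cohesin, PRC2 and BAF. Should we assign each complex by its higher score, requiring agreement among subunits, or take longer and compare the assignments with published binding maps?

Solution: Use the maps. An excess of H3K4me1 is our label, enhancer binders are its intended population, and the Polycomb complex PRC2, which binds repressed promoters, is the passenger. The first approach would add it to the enhancer list and suggest a role in enhancer silencing. Its subunits would agree because they all sample the same chromatin. Unlike unwanted cells, however, these proteins need no physical removal, since the correction is made in the table.

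Each pulldown measures marks over a protein's whole territory, regardless of where its peaks are assigned. Polycomb territory extends well around weak promoters and is similarly poor in both marks. Expect near ties, with PRC2 slightly favouring H3K4me1, a direction that the analogies could not have supplied.

Keep proteins at least fivefold above a control pulldown, and record their H3K4me3/H3K4me1 ratios. Flag all PRC1 and PRC2 subunits by name, whichever side they fall on. Then correlate binned ChIP-seq signal with each mark, and use the margins of the wrong calls to set an ambiguous zone.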